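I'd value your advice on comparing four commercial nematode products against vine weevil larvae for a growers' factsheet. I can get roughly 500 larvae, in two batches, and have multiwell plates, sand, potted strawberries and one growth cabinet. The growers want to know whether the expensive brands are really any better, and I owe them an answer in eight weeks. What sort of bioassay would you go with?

I'd put most of the larvae into a potted strawberry trial at label rates, with a small plate assay alongside. Pots test whether the nematodes can find and kill larvae among roots, which is what growers are paying for.

For each batch, set up the four products and a water control with six pots each and six larvae per pot, using 180 larvae. Use insecticide-free plants and compost, spread larval sizes evenly, and allow three days for settling. Drench at the label rate scaled to the pot, keep the compost moist, and arrange the pots in randomised blocks on separate saucers. Set the cabinet to your growers' soil temperature at application, say 15°C. This choice matters, because Steinernema kraussei works down to about 5°C, whereas most Heterorhabditis products need 12°C or more. After three weeks, tip out the pots and count live larvae, since dead ones disintegrate.

For the plates, use 12 larvae per treatment per batch, one per well in sand at about 10% moisture by weight, with 100 live nematodes each or water alone. Score at 7 and 14 days. Also count live nematodes in several samples from each pack, which helps distinguish a poor pack from a weak strain. A full dose response in plates would be better for comparing strain potency, or if the pots won't fit, but says less about crop performance.

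Start the second batch by week four, leaving the last week for writing. Buy fresh packs from different lots, and stir suspensions before every dose, as nematodes settle quickly. If growers also treat cold soil, run this batch at 10°C instead, accepting that each temperature is then tested only once.

Analyse survival with the pot as the replicate and batch as a block. Twelve pots per product should reveal differences of roughly 25 to 30 percentage points, so call closer results "no clear difference". Give growers percentage control relative to untreated pots, with confidence intervals, beside species and cost per thousand plants.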